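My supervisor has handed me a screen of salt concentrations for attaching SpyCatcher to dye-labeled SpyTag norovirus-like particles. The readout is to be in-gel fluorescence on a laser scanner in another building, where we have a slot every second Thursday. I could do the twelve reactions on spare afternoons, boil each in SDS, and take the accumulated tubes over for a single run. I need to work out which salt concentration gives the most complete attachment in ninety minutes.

The accumulating tubes are what I need to change. For SpyCatcher with these particles, extended storage after denaturation pushes apparent efficiency upward. I have only bench experience from others to go on, with no published numbers, but my oldest samples could win the screen because of their age. Fluorescence offers no protection, since a labeled subunit moves to the same position whether it couples before or after boiling.

So I will build the experiment around the scanner slot.

1. I will prepare the buffers in advance and have the gel assembled before the incubations finish.
2. I will run all twelve reactions that Thursday, with matched protein concentrations and ninety minutes for each.
3. I will add SDS buffer, boil, and load at once.
4. I will scan below saturation, subtract background, and calculate shifted fluorescence divided by shifted plus unshifted capsid fluorescence.

If a later screen is too large for one day, I will have to qualify the storage first. I would boil SpyCatcher and particles in separate tubes of sample buffer, then combine them at normal gel concentrations, so that any conjugate must have arisen after heating. I would boil a real reaction too and split both samples, running half immediately and half after two weeks at my storage temperature. I could store samples only if the control remained blank at the conjugate position and the two reaction halves agreed. Adding excess SpyTag peptide before the SDS and freezing at −80 °C after boiling are untried measures, so they would need that same comparison.

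These twelve fit comfortably into one morning. I will keep next scanner Thursday free and select the salt concentration with the highest coupled fraction on that day's gel.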